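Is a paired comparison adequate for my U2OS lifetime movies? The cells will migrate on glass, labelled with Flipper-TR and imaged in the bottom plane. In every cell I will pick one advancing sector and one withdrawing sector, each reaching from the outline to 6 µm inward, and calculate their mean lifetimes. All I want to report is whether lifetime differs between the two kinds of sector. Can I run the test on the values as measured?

Yes. Your sectors have the same depth and come from the same cell, so their raw means answer your question.

The problem with edge measurements arises when someone compares the outline with the cell centre and attributes the excess to protrusion. In U2OS cells on glass, lifetime is raised in a rim 1–2 µm wide even where the edge is withdrawing. An edge-minus-centre value includes that rim on only one side of the subtraction.

In your design, both regions include the outline and extend 6 µm inward. A rim common to both contributes to both means, whether it comes from membrane curving up through the optical slice or from a local change in the membrane itself. You are also asking only whether the sectors differ in lifetime, which does not require you to identify the source of the signal. There is no need to trim the border or subtract a map of arrested cells.

Calculate advancing minus withdrawing for each cell, run your paired test with cells as the units, and report the lifetime difference with its confidence interval.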